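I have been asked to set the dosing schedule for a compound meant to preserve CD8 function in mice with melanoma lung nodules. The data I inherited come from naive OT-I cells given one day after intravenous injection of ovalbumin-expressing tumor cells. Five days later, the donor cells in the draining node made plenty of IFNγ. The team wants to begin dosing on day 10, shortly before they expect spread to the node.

Most people would assume priming stays healthy until invasion and dose accordingly. But our day 1 response probably reflects injection debris stimulating antigen-presenting cells. Within a week, even stable nodules with clean nodes can activate T cells that mostly never make IFNγ, leaving little function to preserve. Results vary between labs, so I will check before scheduling anything. I will transfer on days 1 and 7, read CD69 after 24 hours and IFNγ after five days, and test the nodes by tumor-specific qPCR. If only IFNγ falls in clean nodes, day 10 is too late.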